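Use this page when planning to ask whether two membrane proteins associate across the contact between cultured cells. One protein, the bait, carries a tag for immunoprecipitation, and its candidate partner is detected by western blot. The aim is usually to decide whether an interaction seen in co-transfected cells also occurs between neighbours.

1. Mix partner-only neighbours with bait-only cells and, in parallel, with bait-plus-partner cells. The first mix alone can mislead: overexpressed β8 integrin in HEK-293T cells detectably recovers neighbouring neuropilin 1 only with neuropilin co-expressed. Support stops at unquantified blots of that pair.

2. Transfect separately, mix after 24 hours and co-culture for 48 hours, allowing contacts to form.

3. Give neighbours a distinguishable partner, such as an orthologue. Verify that your antibody detects only that version, so its origin is clear.

4. Substitute empty-vector neighbours to expose cross-reaction.

5. Precipitate from combined, separately prepared lysates to expose association after lysis.

6. Normalize to recovered bait, because yields vary.

If the bait-only mix gives a band its controls lack, that design suffices. If a control matches the co-culture, do not claim intercellular binding. If both mixes are blank, report none detected under these conditions. If only the bait-plus-partner mix is positive, report evidence for an intercellular complex dependent on partner in the bait cells, with protein or plasmid transfer unexcluded.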